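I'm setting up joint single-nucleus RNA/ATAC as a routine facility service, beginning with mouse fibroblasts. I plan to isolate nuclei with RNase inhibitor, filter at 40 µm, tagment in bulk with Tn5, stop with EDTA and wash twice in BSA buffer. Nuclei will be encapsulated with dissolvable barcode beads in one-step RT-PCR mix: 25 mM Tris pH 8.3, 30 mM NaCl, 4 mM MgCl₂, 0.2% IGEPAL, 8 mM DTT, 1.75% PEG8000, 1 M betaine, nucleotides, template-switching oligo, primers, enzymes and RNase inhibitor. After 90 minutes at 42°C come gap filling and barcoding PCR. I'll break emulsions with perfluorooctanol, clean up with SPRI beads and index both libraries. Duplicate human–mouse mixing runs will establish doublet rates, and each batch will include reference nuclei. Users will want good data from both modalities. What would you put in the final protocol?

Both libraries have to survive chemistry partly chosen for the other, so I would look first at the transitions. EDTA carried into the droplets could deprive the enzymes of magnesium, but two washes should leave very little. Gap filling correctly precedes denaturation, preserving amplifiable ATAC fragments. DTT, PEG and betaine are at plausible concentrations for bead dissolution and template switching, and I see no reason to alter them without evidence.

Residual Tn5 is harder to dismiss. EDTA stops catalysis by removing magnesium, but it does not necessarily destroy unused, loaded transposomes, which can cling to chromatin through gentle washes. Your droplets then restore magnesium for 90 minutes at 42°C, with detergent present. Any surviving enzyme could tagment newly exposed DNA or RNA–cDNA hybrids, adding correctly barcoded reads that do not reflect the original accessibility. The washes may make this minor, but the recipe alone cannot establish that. Can the protocol afford to assume that tagmentation is over? The assumption feels safe because EDTA really does stop the reaction, used transposomes are spent, and two washes remove most soluble material. The droplet buffer then seems free to be tuned for RNA alone. Yet those washes also remove the EDTA, while any enzyme or adapter held inside a nucleus travels with it into 4 mM magnesium.

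What follows comes from a small amount of experimental data on this chemistry, mainly in mouse fibroblasts. Despite the stop and washes, 4 mM MgCl₂ buys better RNA recovery at the cost of a lower ATAC fraction of reads in peaks, probably through renewed cutting and priming by free adapters. Your users would risk getting good transcriptomes with noisy accessibility profiles, and dropping to 2 mM would sacrifice RNA.

I would therefore stay at 4 mM and add two components before encapsulation: an unamplifiable DNA duplex as a Tn5 decoy at 1 µM final, and a 3′-blocked oligonucleotide complementary to the adapter at 0.5 µM final. Confirm the effect once on split nuclei at matched depth, looking for reads in peaks near a 2 mM control and RNA UMIs matching the original mix.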